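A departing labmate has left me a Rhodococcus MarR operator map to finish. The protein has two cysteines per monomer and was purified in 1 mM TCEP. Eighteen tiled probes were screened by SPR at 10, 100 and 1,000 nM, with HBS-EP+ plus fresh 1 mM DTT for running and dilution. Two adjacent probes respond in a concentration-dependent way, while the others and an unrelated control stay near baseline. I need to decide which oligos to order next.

Can I trust these hits? A cysteine-bearing MarR protein run without reductant can respond on every probe, probably because disulfides join its dimers into heavier species. But this protein was purified reduced, and fresh DTT was present in both the dilutions and the running buffer. Its binding is also selective. There is no reason to repeat the screen, so I will go on to define the site.

I will normalize the late, reference-subtracted readings as %Rmax = 100 × response/Rmax, using Rmax = captured DNA response × (dimer mass/probe mass) × 0.78. A plateau near 100% would fit one dimer per probe, while a lower value that is still rising could simply mean modest affinity.

The overlap between the two hits is my leading candidate. I will order one positive probe shortened in two-base-pair steps from the left, and a matching series shortened from the right. I will run them in the same buffer beside the full-length and unrelated probes, note where binding drops, and align the required stretch with both hits.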